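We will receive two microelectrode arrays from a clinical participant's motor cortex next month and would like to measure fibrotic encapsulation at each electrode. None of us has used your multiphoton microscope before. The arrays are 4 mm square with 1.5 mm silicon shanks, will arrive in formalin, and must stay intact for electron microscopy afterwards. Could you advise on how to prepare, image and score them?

I'd image them wet and unstained, using second harmonic generation (SHG) for collagen, which preserves them for electron microscopy (EM). Book training with an unused array, then half a day per explant.

1. Confirm biosafety approval and agree fixation with your EM staff. Ask the surgeon for photographs of the cortex before and after insertion, explant photographs and no wiping. Delay glutaraldehyde until after imaging because it fluoresces.
2. Rinse in PBS three times for ten minutes. Handling only the base edges, secure each array tips up in a silicone well under PBS, without a coverslip.
3. Use a 16x to 25x dipping objective with at least 2 mm working distance, and set a travel limit to protect the shanks.
4. Excite at 900 nm, collecting backward SHG around 450 nm and autofluorescence at 500 to 550 nm. Start near 5 mW at the sample, since metal tips damage easily. The unused array shows their background glow.
5. Tile from tips to base in 5 µm steps, using 2 µm around the tips. Note the wire bundle position to map channels.
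6. Have two blinded readers grade each tip as 0 (bare), 1 (under half covered), 2 (mostly covered) or 3 (enclosed), and measure collagen thickness.

Score sheets bridging the tips separately, as normal pia also gives SHG and can come away during removal. Overlay a mirrored tracing of any vessels on the pre-insertion photograph. A match indicates pia, though scar may coexist, and large spikes there in late sessions favour displacement over failed penetration. Label tissue as pial, probably fibrotic or unresolved, keeping pia out of the fibrosis score. Conversely, a bare tip may have left its capsule in the brain.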